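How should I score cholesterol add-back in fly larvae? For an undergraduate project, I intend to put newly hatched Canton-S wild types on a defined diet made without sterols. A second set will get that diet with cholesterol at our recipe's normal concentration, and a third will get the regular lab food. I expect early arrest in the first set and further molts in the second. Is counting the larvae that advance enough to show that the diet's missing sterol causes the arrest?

Yes, the ordinary add-back comparison answers your question.

The case in which such counts mislead involves larvae whose ecdysone pathway has been broadly weakened by RNAi in the prothoracic gland. Cholesterol gets most of them to a small second instar, and some arrive there without it. That improvement does not show where their defect lies, so one compares third-instar rescue with what ecdysone achieves. You are using Canton-S, however, with an intact pathway. You remove sterol and put it back, so any rescue reflects supply.

I would do it this way:

1. Make one batch of the sterol-free base and divide it. Add cholesterol to one portion and the same volume of its solvent to the other, so that nothing else differs.
2. Collect eggs over a short window and rinse them. Keep the hatchlings away from ordinary yeast paste, which would provide sterols.
3. Put equal numbers, such as 30, on each dish. Prepare several dishes of each of your three foods, and hold them humidified at 25°C.
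4. Record the instar and the number of dead larvae daily. Use mouth hooks and spiracles for staging, because diet also affects body size.
5. For each dish, divide the number that reach each stage by the number you started with. Compare the cholesterol and solvent groups, treating dishes as the replicates.
6. Continue until pupariation, using the regular food as a reference for the health of the stock. Defined diets can be slower than rich food, so a delay alone does not mean that add-back failed.

You have no need to buy ecdysone or pathway intermediates for this. If the supplemented larvae consistently advance beyond their unsupplemented siblings, conclude that lack of dietary sterol caused the arrest.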